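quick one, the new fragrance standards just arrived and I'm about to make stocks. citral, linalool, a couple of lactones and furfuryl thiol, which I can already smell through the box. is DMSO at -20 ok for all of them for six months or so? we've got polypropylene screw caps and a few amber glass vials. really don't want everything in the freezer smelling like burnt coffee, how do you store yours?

DMSO at -20°C is fine for linalool and the lactones for six months, but I'd remake citral more often and keep furfuryl thiol out of DMSO until the day you use it. DMSO promotes oxidation of thiols to disulfides, so a stock can lose strength while still smelling awful.

- Give the thiol first claim on the amber vials, with PTFE-lined caps. Keep it neat, ideally in its original bottle, at the label temperature and under argon or nitrogen if available. If you need a stored dilution, use ethanol, replace it every few weeks and include a matching vehicle control.
- Citral gets amber glass next, since it degrades with air and light. Make 100 mM in dry DMSO and replace it every month or two.
- Linalool and the lactones can be 100 mM in dry DMSO, in small, nearly full vials because linalool slowly oxidizes in air. Clear glass in a dark box is fine. Polypropylene absorbs odorants and lets them escape, so save it for same-day dilutions.

If you're short of glass, make only what you need now and order autosampler vials with PTFE-lined screw caps. DMSO stocks freeze, so thaw fully and mix before opening, which also keeps condensation out.

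To contain the smell, stand the thiol vial inside a tightly sealed glass jar or metal can with activated charcoal, separate from your other standards. Parafilm and ordinary plastic bags do very little. Neat thiol and ethanol stocks are flammable, so cold storage needs a suitably rated fridge or freezer.

Open the shipping box in the fume hood and check the cap. Smelling this compound through packaging isn't unusual, but wet packing means a leak. Handle it last, after the other stocks are capped and put away, and soak used tips and emptied glassware in dilute bleach in the hood, keeping bleach away from neat thiol and DMSO waste. Bag your gloves before touching the freezer handle.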